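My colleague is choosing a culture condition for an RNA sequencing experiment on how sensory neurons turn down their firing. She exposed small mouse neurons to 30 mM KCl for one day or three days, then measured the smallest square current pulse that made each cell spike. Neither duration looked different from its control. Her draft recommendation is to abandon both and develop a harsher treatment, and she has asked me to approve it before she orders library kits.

I would hold the order, because either condition may already do what she needs. Her selection rests on the first spike to a sudden input, which can survive a substantial loss of sodium current. Gradual input and repeated firing are more demanding, probably because channels inactivate while the cell depolarizes.

She should repeat the recordings within an hour of washout, holding at −60 mV. Every neuron needs a series of 1 s ramps, growing by 10 pA up to reliable firing or 1 nA. It then needs 1 s steps to find rheobase, followed by spike counts at each whole multiple up to fourfold.

The condition to sequence is one that raises ramp rheobase and leaves fewer cells responding to ramps, ideally with more single spikers. Cells that fire only to steps must stay in, censored at 1 nA, or the most effective treatment could look weak.

Before committing samples, she should check whether a day in normal medium restores firing relative to age-matched controls. Recovery would support adaptation rather than lasting damage.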